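Gas combustion emits so little organic carbon that dropping it from an air pollution model looks harmless. Yet doing so can substantially raise the share blamed on garbage burning, with hardly any change in fit, probably because the remaining sources must account for gas's marker compounds.

Standard brain maps look equally innocent as starting points for classifying tissue in MRI scans. They can nevertheless skew the outcome, apparently toward excess white matter, and averaging many people preserves some of the bias. Both analyses accept an input untested and return its faults as findings.

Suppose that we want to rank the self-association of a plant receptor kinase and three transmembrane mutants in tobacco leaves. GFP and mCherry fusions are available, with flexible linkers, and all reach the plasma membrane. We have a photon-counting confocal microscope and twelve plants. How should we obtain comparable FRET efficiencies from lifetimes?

Efficiency also needs an input that is easily assumed: the donor's lifetime without acceptor. Borrowed from wild type, it would act like the standard map or the source list, passing its error into every leaf's result. A mutant with a longer true baseline would rank too low, and one with a shorter baseline too high.

A distant point mutation can move a receptor's donor-only lifetime as far as FRET itself does, even with normal trafficking and signalling. The cause is unknown, and for this kinase it is only a suspicion, which paired infiltrations will settle. For each session, infiltrate all four variants both as donor alone and as donor plus acceptor, adding a non-interacting membrane control. Compare the donor-only membranes under identical settings, then compute E = 1 − τDA/τD within each variant, using amplitude-weighted lifetimes.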